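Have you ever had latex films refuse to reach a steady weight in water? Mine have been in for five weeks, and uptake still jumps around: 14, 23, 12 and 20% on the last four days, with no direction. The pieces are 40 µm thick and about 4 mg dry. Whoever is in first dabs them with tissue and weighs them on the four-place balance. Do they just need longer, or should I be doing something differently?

More time won't help, because those jumps are almost certainly measurement noise. Your whole range of 12 to 23% is only 0.44 mg. One balance digit is worth 2.5 percentage points, and just 1 µm of water left on each face adds about five. Latex films can keep absorbing for weeks, but that gives a steady drift.

I'd change these, in order:

1. Use much more film. A 5 cm square weighs about 100 mg at your thickness, which suits your balance. Run three, and move your existing pieces to a microbalance if you can borrow one.
2. Standardise the blotting, since bigger pieces carry just as much surface water per gram. Ideally, have one person press each film between lint-free sheets under the same weight for five seconds.
3. Fix the delay before weighing, say at 30 seconds, because films this thin dry quickly. For better accuracy, read at 30, 60 and 90 seconds and extrapolate to zero, or use a tared, capped vial.
4. Weigh less often to limit damage. For a fresh set, use days 1, 2, 4 and 7, then weekly. Call it steady when three weekly values agree within your repeatability and show no trend.

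You can confirm the cause today by having each person dab and weigh the same piece five times, returning it to the water for a few minutes in between. If that reproduces the spread, you have your answer. Repeated weighings of a dry piece show how much comes from the balance alone.

If scatter remains too high, cast films 200 to 500 µm thick, accepting slower equilibration and possibly different film formation. For scarce material, TGA on a freshly blotted piece works well at 4 mg.

Your current data support roughly 17 ± 5%, though they can't establish a plateau. When you finish, redry and reweigh the pieces on a finer balance, since leached surfactant makes uptake based on the original weight read low.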